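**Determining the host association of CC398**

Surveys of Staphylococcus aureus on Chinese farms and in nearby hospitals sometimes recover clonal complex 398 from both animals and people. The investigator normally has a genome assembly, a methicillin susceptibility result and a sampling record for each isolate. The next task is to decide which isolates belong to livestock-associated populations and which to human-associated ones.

Assign isolates by supported clade membership in a recombination-masked core-genome tree. Alongside international references and local human isolates, include Chinese animal genomes, both methicillin-resistant and susceptible. These reveal a separate animal-adapted lineage, containing pig MRSA, that the three canonical SNPs label "human" because they recognise only the classic livestock clade. SNP typing alone therefore undercounts livestock association. Confirm the regional lineage by its absent or incomplete immune evasion cluster (scn, chp, sak) and by farm markers such as tet(L), rather than the classic tet(M). No single gene is sufficient.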